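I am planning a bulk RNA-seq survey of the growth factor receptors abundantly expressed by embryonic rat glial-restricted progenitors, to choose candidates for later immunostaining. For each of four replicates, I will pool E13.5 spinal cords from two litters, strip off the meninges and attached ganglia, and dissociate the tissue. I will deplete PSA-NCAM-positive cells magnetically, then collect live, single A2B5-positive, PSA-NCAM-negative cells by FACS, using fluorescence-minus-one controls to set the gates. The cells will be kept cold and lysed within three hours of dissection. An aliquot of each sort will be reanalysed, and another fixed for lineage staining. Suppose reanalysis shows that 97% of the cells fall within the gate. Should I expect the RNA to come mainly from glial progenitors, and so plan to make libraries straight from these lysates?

Your 97% tells you that the sorter collected what you asked for, so the question is what else in an E13.5 cord could be A2B5-positive and PSA-NCAM-negative. Young neurons and their precursors matter most, because they are plentiful and some carry A2B5. They generally carry PSA-NCAM too, and you select against that twice. Stripping the meninges and ganglia removes much of the mesenchymal and peripheral neural material, while requiring a positive A2B5 signal should exclude most blood and endothelial cells.

Some less committed neuroepithelial cells may pass, since development is continuous and surface markers do not divide it sharply. At this age and in this tissue, though, your marker combination is the established working definition of glial-restricted progenitors. There is no good reason to expect another population to dominate it, and your fixed aliquot already offers a check on identity that is independent of the gate.

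Could the remaining 3% supply most of the RNA? Each would need over thirty times as much as a progenitor, which is implausible when the progenitors are themselves growing, transcriptionally active cells. A few contaminants can contribute conspicuous amounts of a specialised transcript such as globin, but they are unlikely to put a receptor among the most abundant in all four replicates. They would matter more if you were claiming faint expression, and your later immunostaining will show which cells carry each candidate anyway.

As for handling, dissociation can induce immediate early and stress genes. Keeping the cells cold and lysing them within three hours limits that response, and it is unlikely to transform the list of abundant receptor transcripts. Enzymes may clip receptors from the cell surface, but that does not remove the messages you are measuring.

So yes, I would expect the RNA to come mainly from glial progenitors, with good confidence, though I would not quote 97% as their lineage purity. Another purification would cost cells and time for little gain. Make the libraries straight from these lysates.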